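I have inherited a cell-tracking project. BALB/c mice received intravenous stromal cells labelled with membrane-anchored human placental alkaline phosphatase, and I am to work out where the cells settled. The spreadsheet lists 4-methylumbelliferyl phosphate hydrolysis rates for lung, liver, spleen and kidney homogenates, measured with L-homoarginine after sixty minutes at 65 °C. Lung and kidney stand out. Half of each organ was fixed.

Most people would start by converting each rate into a cell number, trusting the heat and inhibitor to have removed the host's enzymes. That could have me reporting a renal graft that does not exist, because mouse kidney can stay highly active under these conditions without any reporter. The evidence is limited and comes from male C57BL/6 mice, so I need to measure the background in our strain.

I will run organs from several vehicle-injected BALB/c mice beside the recipients' organs, calibrate against placental phosphatase standards and normalize to protein. Then I will subtract each organ's vehicle mean from its recipient mean and attach a confidence interval. I will also stain the fixed halves, whole and in sections, with vehicle tissue and a known positive.

A renal excess together with stained cells would persuade me. Equally high groups without staining would mean background, and I would exclude kidney from the comparison, noting that a few cells could go unseen. Until then, kidney is unresolved. The lung signal stands if vehicle lungs read low.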